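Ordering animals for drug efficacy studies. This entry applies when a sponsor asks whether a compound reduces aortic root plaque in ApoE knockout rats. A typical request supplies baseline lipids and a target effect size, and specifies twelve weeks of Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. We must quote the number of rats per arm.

Most people would calculate power and add ten percent for losses. However, this diet can abruptly kill all knockouts within a fortnight, apparently from pulmonary edema, despite months of tolerance in wild types.

1. Substitute chow or something milder, because spare animals cannot offset total loss.
2. Pilot any enriched diet in a few knockouts for at least four weeks, because laboratories report mixed outcomes.
3. Check breathing twice daily, since weight is unreliable. Euthanize distressed rats, and reject diets causing edema or emboli.
4. Calculate numbers from plaque variability on the accepted diet, because diet affects lesion size.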